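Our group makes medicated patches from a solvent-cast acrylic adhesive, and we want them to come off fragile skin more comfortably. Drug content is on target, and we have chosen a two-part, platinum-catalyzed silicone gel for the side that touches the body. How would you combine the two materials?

Spread the freshly mixed silicone straight onto the acrylic and heat-cure it there. Gel that is cured elsewhere and then laminated holds poorly and can be left on the skin.

To avoid incomplete cure, begin with an even matrix dried to under 1% solvent, and apply about 15–20 mg/cm². Regard 10 mg/cm² as borderline. Try 80 °C for 20 minutes, adding the liner afterward.

Experience across formulations is limited, so peel samples to look for silicone transfer, and confirm that your drug survives heating, permits curing and still releases.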